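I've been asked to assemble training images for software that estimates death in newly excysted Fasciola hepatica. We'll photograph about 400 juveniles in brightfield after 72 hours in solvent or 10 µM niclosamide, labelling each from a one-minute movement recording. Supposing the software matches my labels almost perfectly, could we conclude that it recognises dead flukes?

My labels would record an early effect while claiming a final one. Whenever a process can stop short, that inflates success. Nerve branches in ageing mutant flies, for instance, can keep their length while their synapses deteriorate, so appearance flatters function.

Here, stillness would flatter killing. I could teach the software to call paralysed flukes dead, and excellent agreement would only show that it shared my mistake.

Fully immobilised juveniles can stay alive for days, even around a thousand times the motility IC50. I'll therefore wash the photographed flukes and stain with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in darkness. Only red flukes without green get labelled dead. Until then, I can claim only that the software recognises immobilised flukes.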